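A detector cannot tell which substance in a sample produced a signal at its chosen wavelength. Consider the nitric oxide donor S-nitrosoglutathione, whose ultraviolet absorbance falls as it decomposes. Given a thiol and enough selenite, by-products drive that absorbance back up, and anyone reading only the endpoint underestimates the decomposition.

Or consider a tumour probe designed to light up when an enzyme acts on it. The unreacted form is never quite dark, so without a wash it makes normal tissue appear active. In both assays, the interference comes from the experimenter's own reagents or their products.

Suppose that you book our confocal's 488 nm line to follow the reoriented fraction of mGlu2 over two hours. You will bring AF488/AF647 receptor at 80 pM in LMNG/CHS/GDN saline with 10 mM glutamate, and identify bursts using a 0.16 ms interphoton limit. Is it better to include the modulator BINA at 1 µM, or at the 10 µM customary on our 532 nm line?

You too will be illuminating a reagent together with the target, and sheer numbers can make a poor emitter conspicuous. Free BINA surrounds the receptor as unreacted probe covers the tissue, and its signal, like that of the by-products, would be booked to the wrong molecule. Expect excess background to cost you bursts and, where it enters the donor channel uncorrected, to depress FRET and distort your fractions. Washing is no option because the ligand must remain, and reading early will not help because it is there from the start.

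We recommend 1 µM. BINA raises the background under 488 nm light, probably through fluorescence, whereas the lower dose leaves bursts distinguishable and still reorients mGlu2 fully in saturating glutamate. This is a working value from limited evidence. Begin your session with protein-free blanks, with and without BINA, at the power you intend to use. Confirm that background is well under your threshold of about 6 kHz, and use each channel's rate to correct its burst counts.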